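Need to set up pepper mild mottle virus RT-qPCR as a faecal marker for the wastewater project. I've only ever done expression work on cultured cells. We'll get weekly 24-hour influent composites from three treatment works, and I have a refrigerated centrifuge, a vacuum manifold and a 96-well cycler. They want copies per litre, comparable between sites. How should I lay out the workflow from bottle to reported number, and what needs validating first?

I'd use electronegative membrane filtration followed by one-step probe RT-qPCR, keeping the method identical across sites.

- Keep composites at 4 °C and process within 48 hours.
- Mix, take 25 to 50 ml, spike with a recovery control such as bovine coronavirus, and add magnesium chloride to 25 mM.
- Filter through a 0.45 µm mixed cellulose ester membrane, then bead-beat and extract with an inhibitor-removing RNA kit. If filters clog, reduce the volume or use PEG precipitation.
- Run a published assay in triplicate with quantified RNA standards, process blanks and no-template controls.
- Multiply copies per reaction by elution volume over template volume and by any dilution, then divide by litres filtered.

Validate the standard curve first (90 to 110% efficiency), then inhibition (neat versus 1:10), recovery and repeatability at each site. Expect roughly 10⁷ to 10⁹ copies per litre, and record flows, because rain dilutes influent.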